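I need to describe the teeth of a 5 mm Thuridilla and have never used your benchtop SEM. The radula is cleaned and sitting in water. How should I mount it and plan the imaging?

I'd air-dry it on a coverslip fragment, since a radula this small can sink into carbon tape. Rinse in distilled water, pipette it over in a tiny drop, and nudge it onto its side with an eyelash as it dries. Stick the glass to a stub, bridge its edge with carbon paint, dry overnight and sputter with 5 to 10 nm of gold-palladium. Without a coater, use low-vacuum mode if available.

Ask the operator to help with loading, then start around 5 to 10 kV at a short working distance. Take an overview for tooth counts in both limbs, whole teeth side-on for measurements, and cutting edges at roughly 5,000 to 10,000x.

Photograph the leading tooth and several fully formed, unused teeth, recording their positions, because used teeth may be worn. Thuridilla denticles are usually obvious, but if the edges look smooth or only finely serrated, check along both limbs, since fine denticles may occur on only some teeth.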